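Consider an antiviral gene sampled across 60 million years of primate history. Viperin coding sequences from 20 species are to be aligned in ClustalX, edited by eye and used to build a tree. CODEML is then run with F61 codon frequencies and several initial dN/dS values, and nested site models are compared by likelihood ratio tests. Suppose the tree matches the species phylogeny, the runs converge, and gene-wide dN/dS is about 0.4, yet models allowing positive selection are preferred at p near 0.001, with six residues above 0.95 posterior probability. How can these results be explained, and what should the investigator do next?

I first ask whether the two findings conflict. Gene-wide dN/dS averages over roughly 360 codons, many of which must preserve Viperin's fold and radical SAM chemistry. If, for illustration, 95% of sites had a ratio of 0.2 and 5% had a ratio of 4, the average would be about 0.4. Site models are designed to detect exactly that mixture.

Could the codon frequency model have created the signal? F61 estimates many frequencies from one short gene, and errors in them can shift the inferred synonymous and non-synonymous rates. However, both nested models use the same frequencies. With two degrees of freedom, p near 0.001 corresponds to a likelihood ratio statistic of about 14, which would have to fall below 6 to lose significance. I could see another frequency model moving a borderline residue below 0.95, but nothing here suggests a bias large enough to erase the overall result.

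I also wonder about misalignment or recombination, since either can mimic repeated substitution. Primate coding sequences are generally close enough to align reliably, and these have been inspected. Agreement with the species tree argues against paralogue mix-ups or extensive recombination. I would become suspicious mainly if the six residues sat beside gaps or owed their changes to one short stretch in a single species.

I therefore read this as a mostly conserved protein with a few sites under recurrent positive selection. Conflict with viruses is a plausible cause, although the analysis cannot identify the agent. After a quick confirmation with F3x4 and a look at those alignment columns, the investigator should map the six residues onto the structure and phylogeny, then compare primate orthologues for antiviral activity at matched expression. Where they differ, reciprocal swaps of those Viperin residues will test whether the selected sites explain the difference.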